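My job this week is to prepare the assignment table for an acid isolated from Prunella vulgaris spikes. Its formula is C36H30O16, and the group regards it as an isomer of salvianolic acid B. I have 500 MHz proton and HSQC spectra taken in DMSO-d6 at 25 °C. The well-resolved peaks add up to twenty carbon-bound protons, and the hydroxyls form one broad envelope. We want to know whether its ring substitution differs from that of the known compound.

Some C–H resonances of salvianolic-type acids can become invisibly broad in DMSO-d6 without spoiling the rest of the spectrum. Twenty therefore means at least twenty. One lost aromatic proton would create exactly the kind of novel substitution we are looking for, and HSQC at 25 °C could overlook it as well.

The formula leaves ten hydrogens over. I must subtract only the exchangeable protons I can justify, and that envelope is too vague to certify ten.

So I will save the present spectrum, spike the tube with a few microlitres of D2O and measure again. Anything that grows in the aromatic or oxymethine region gets integrated against a sharp one-proton peak and added to my tally, even a low, wide singlet. If I still lack carbons or cross-peaks, I will book HSQC and HMBC at roughly 55 °C. Acetone-d6 and methanol-d4 are my fallbacks.

Experience with this treatment is limited, so my test will be whether all thirty hydrogens and all the couplings are explained. Only then will I compare the rings with the known compound.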